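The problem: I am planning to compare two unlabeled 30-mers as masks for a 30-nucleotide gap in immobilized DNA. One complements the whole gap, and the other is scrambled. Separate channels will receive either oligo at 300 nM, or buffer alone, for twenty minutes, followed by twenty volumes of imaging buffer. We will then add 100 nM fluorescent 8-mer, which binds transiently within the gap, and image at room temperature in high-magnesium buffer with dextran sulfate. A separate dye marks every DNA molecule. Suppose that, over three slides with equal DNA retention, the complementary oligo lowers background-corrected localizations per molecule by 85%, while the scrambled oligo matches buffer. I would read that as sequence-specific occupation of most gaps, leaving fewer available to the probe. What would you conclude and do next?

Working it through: Your reading depends on the lost localizations reflecting covered gaps, which you infer without seeing the mask itself. The strongest alternative is that leftover oligo interferes with the probe while the gaps stay open. Some could survive washing by sticking to the surface, and dextran sulfate and magnesium would favor its hybridization in solution.

The strand orientation argues against this. The mask and the probe both complement the gap, so the mask contains the probe's sequence and should offer it no matching binding site. An accidental partial match would have to trap most of a 100 nM probe pool after twenty volumes of washing, which is implausible. Leftover mask that competed by binding the gap would simply be the occupation you propose.

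Could the treatment instead remove DNA or impair detection? Equal retention and counting per independently marked molecule exclude the first. General effects of adding an oligo, such as coating the surface or changing the background, should also appear with the scrambled sequence, yet that matches buffer.

The proposed mechanism, meanwhile, asks for nothing unusual. At typical hybridization rates, 300 nM oligo finds an accessible target within seconds to minutes, and a 30-base-pair duplex in high magnesium should far outlast room-temperature imaging. A transiently binding 8-mer has no realistic way to displace it. Structure in the gap could slow binding, but that would weaken masking and could not explain the drop.

The remaining 15% might come from uncovered gaps, truncated masks or imperfect background subtraction, so the reduction need not equal occupancy exactly. Your claim is only that most gaps are occupied, and it holds under any of these explanations.

With that result across three slides, I would be confident that the complementary oligo occupies most probe-accessible gaps in a sequence-specific way. Run the comparison as designed and, if it comes out as you describe, move on to using that oligo as your mask, with the scrambled one as its control.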